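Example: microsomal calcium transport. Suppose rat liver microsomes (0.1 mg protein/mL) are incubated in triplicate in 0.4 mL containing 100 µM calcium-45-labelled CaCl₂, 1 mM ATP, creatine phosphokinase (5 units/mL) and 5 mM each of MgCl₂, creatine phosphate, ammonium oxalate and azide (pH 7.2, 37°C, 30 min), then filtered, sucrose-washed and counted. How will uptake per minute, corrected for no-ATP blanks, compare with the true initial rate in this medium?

Your endpoint gives the initial rate only if uptake stays linear, so I would first ask whether anything runs out. Each tube holds 0.04 mg protein and 40 nmol calcium. At a rough liver microsomal rate of 5–10 nmol/mg/min, the vesicles take up 6–12 nmol in 30 minutes, or 15–30% of the total. Even allowing for binding to oxalate and ATP, free calcium should stay well above the pump's half-saturating concentration of around a micromolar or less. The 2 µmol of creatine phosphate is also ample, since total ATP hydrolysis at a generous 200 nmol/mg/min would consume only 0.24 µmol. Regeneration keeps ADP low too.

The vesicles could also fill. Without a trapping anion, rising luminal calcium would inhibit the pump and increase leakage within minutes, and your endpoint would badly underestimate the rate. Here, 5 mM oxalate enters and precipitates calcium, holding the free luminal concentration down and allowing nearly linear loading for tens of minutes. Halving your estimate would require something like a complete stop at 15 minutes, which is unlikely with this little protein and these reserves.

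You should therefore get a blank-corrected uptake per minute close to the true initial rate of oxalate-supported transport in this medium. Any shortfall from gradual loss of activity should be modest, roughly 10–20% at most. Dividing by 30 minutes is reasonable, and samples at 10 and 20 minutes in one preparation would document the linearity.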